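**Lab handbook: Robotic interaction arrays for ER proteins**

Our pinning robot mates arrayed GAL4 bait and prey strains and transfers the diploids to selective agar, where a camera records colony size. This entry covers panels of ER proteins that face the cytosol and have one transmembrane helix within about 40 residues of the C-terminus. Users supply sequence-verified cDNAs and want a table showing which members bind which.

Build the array around intact proteins. A collection of soluble domains seems better suited to nuclear reporters, but it can leave real partners blank across the whole plate.

1. **Check each topology.** This procedure does not cover multipass proteins or luminal binding domains.
2. **Clone through the native stop codon.** Remove only a cleavable signal peptide, if present. The helix and tail may provide the contact surface or align the partners.
3. **Make N-terminal bait and prey fusions of every gene.** This leaves the tail free and the GAL4 domain facing the cytosol.
4. **Add versions ending just before the helix.** One more reverse primer per gene buys a test of anchor dependence and a fallback.
5. **Pin all eight combinations per pair.** Cross intact and shortened baits with intact and shortened preys in both orientations. Score histidine selection and the stricter adenine selection.
6. **Include empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative.** Soluble controls cannot expose indiscriminate helix association.
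7. **Read each block together.** Growth confined to anchored pairs, with clean controls and deletions detectable by immunoblot, shows a requirement for the anchor region. It does not prove helix contact, since deletion also alters localization. Growth of the doubly shortened pair means the cytosolic domains suffice. Growth with the unrelated control suggests stickiness. A blank block leaves binding possible, so move to split-ubiquitin or the native host.
8. **Map by trimming from the N-terminus.** Retain the anchor and repeat the controls, because fragments can acquire new partners.
9. **Confirm hits by co-localization and reciprocal co-immunoprecipitation.** Use N-terminal tags and compare anchored with anchorless protein.

Support for this approach comes mainly from one plant protein family and its partners, on low-copy vectors. No general success rate is known, so keep the matched deletions on every array.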